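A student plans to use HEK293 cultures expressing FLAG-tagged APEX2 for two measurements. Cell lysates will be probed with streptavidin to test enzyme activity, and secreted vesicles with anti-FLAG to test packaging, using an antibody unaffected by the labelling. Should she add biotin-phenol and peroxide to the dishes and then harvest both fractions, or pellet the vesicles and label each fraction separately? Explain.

Model answer: The first plan exposes thinly dispersed particles to a reaction that suits cells. Such particles can remain undetectably labelled, probably because they are so dilute, which is why vesicles normally need pelleting before APEX2 biotinylation.

That failure misleads only if the vesicles' biotin is being measured. Here they may well stay unlabelled, but anti-FLAG detects the fusion either way. The activity measurement comes from the cells, which do label in the dish.

She should take the first route. She adds 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, quenches, lyses the cells and isolates the vesicles for their anti-FLAG blot.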